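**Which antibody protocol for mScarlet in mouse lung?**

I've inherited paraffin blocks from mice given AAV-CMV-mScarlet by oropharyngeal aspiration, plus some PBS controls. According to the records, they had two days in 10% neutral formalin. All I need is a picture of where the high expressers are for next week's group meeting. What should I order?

Try imaging the mScarlet itself before ordering anything. Dewax, rehydrate, coverslip in aqueous antifade with DAPI, and compare with a PBS lung at the same widefield exposure. Heavily loaded cells can retain enough fluorescence to stand out, giving you a picture in an hour instead of two days. Leave out heat retrieval, which may kill the signal.

Save the next section for antibodies, since a faint or blank image doesn't rule out expression. Some labs lose even abundant reporters in paraffin, so check a known positive both ways before relying on this.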